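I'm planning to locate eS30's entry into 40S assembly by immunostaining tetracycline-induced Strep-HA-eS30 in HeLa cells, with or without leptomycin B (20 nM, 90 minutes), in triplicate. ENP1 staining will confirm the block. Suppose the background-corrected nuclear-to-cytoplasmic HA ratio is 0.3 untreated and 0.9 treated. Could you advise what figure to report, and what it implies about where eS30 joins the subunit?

Leptomycin B blocks XPO1 generally, so could it be trapping free eS30? That would require a substantial free pool that normally depends on XPO1 to leave the nucleus. This is unlikely, because eS30 is a small, basic RNA-binding protein, and unassembled ribosomal proteins are generally degraded quickly. Its expected export route is aboard pre-40S particles, whose retention your ENP1 stain will confirm.

Report a threefold increase in the nuclear-to-cytoplasmic HA ratio, from 0.3 to 0.9, with the spread across your three replicates. This supports eS30 joining the 40S precursor in the nucleus, before export, although the ratio does not distinguish nucleolar from nucleoplasmic entry.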